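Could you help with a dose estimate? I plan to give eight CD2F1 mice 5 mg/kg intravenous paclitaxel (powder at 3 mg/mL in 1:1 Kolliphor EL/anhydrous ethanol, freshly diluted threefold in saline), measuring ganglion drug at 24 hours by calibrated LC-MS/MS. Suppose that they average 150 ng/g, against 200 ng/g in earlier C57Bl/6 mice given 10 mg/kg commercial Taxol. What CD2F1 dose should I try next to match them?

Try about 6.7 mg/kg. Proportional scaling gives 5 × 200/150, and with your diluted solution at 1 mg/mL, that is 6.7 mL/kg, or about 0.13 mL for a 20 g mouse.

Could making it from powder spoil the comparison with Taxol? Both contain the same drug dissolved in essentially the same solvents, and diluting just before injection limits precipitation. Your stock is half the strength of Taxol's 6 mg/mL, so it carries twice the vehicle per milligram, which could matter because Kolliphor alters paclitaxel distribution. However, your 5 mg/kg dose delivers the same amount of vehicle as 10 mg/kg Taxol, about 1.7 mL/kg, and the new dose adds only a third more. You are also scaling from a measured tissue level obtained with your own preparation, so any formulation effect is already largely included.

Paclitaxel exposure can rise somewhat faster than dose, but over this small step proportional scaling is a reasonable estimate. Keep the preparation and 24-hour sampling the same, and expect roughly 200 ng/g.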